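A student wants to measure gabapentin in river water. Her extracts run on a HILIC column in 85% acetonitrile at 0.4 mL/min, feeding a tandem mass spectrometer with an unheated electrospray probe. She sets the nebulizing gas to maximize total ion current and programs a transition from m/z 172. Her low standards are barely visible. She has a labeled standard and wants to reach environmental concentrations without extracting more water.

**1. Why might her tuning have weakened the peak?**

With an unheated probe and abundant acetonitrile, high nebulizing gas and fast LC flow can favor [M+ACN+H]⁺, here m/z 213. Total current can climb while 172 all but disappears. One transition cannot distinguish this shift from poor ionization.

**2. How should she choose what to monitor?**

She should collect on-column full scans at several gas and LC flows, recording both intensities and R = I(172)/I(213). If R stays well below 1 despite strong drying, 213 is her first choice of precursor, since further declustering may achieve little. She should select fragments of gabapentin's skeleton rather than simple solvent loss, freeze the source settings, and use area ratios to the labeled standard's adduct to compensate for variable adduct formation.

**3. What would justify keeping the change?**

Evidence from one other amine on one instrument model cannot guarantee a benefit. She should compare slopes, matrix factors and concentrations from both precursors in river extracts. The adduct earns its place if it reaches a lower concentration with accuracy within ±20% and CV at most 20%.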